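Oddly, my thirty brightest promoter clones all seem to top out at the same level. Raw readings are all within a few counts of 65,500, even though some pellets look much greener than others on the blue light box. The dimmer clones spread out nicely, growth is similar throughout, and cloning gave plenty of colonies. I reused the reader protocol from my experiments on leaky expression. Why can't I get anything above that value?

Your plate reader's detector is almost certainly saturated. A 16-bit reading tops out at 65,535, and a protocol designed for leaky expression probably uses a high gain. The differences between your pellets suggest that those thirty clones really do vary.

Reread the plate at lower gain, set so that the brightest well gives about 70 to 80% of the maximum. Run automatic gain adjustment across the plate if available, or start with the clone with the greenest pellet. Then fix that gain and reread everything, including medium blanks and nonfluorescent cells, since the clipped values can't be recovered. Subtract background and normalize to OD600.

Check linearity with a twofold dilution series of a bright culture. Saturated wells will stay near 65,500, then the corrected signal should halve at each step. If the lowest gain still saturates, dilute the cultures in PBS and correct for the dilution.

If the dim clones now disappear into the noise, read each plate at two gains and link the scales using intermediate clones that are in range at both. Save this as a separate protocol, and put the same reference strain on every plate so you can compare days.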